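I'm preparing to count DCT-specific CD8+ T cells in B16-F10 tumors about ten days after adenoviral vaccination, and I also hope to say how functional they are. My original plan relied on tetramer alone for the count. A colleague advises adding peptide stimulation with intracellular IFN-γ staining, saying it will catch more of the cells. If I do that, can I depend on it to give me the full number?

You can depend on it to reduce the undercount, but it won't establish the full number. In this tumor model it detects more DCT-specific cells than tetramer does, so add it. A specific cell that makes no IFN-γ will still go unseen by that assay.

Set aside one portion of each suspension for tetramer. Incubate a second with 1 µg/mL DCT peptide for five hours, with brefeldin A present for the last four, and treat a third identically without peptide. Gate generously enough to retain CD3-low and CD8-low cells. Your responder count is the stimulated result minus the no-peptide result.

Resist dividing that by the tetramer count. The quotient is inflated and hides the real impairment of tumor responders. To show how they function, measure IFN-γ per cell, the proportion also positive for TNF-α or CD107a, and the response to serial tenfold peptide dilutions, with blood and spleen for comparison.

In your paper, present adjacent columns headed "tetramer-binding cells" and "IFN-γ-responding cells," and draw your functional conclusions from the tissue comparison.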